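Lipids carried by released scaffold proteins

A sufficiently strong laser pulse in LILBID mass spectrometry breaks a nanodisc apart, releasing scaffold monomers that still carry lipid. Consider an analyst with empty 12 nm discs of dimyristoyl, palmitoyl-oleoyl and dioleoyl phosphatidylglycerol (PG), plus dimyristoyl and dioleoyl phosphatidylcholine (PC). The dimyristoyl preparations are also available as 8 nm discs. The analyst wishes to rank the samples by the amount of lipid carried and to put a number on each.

Begin the ranking with the chains. Because polar interactions strengthen when water is removed, one might place every PG above every PC. In practice, anionic and hydrogen-bonding headgroups confer no advantage. With dioleoyl chains, PC, PG and phosphatidylserine all leave around twenty lipids on a large scaffold, as judged by peak width. PC stays near that level with shorter saturated chains. PG declines through palmitoyl-oleoyl to little more than half with dimyristoyl, and the 8 nm discs lose several more dimyristoyl lipids. The scaffold's contact with lipid tails may explain why headgroup bonding adds little, but this is untested.

The measurement has five steps.

1. Establish by size exclusion that each preparation is homogeneous. A lipid that assembles badly, such as pure dioleoyl phosphatidylethanolamine, can give a low count without necessarily binding weakly.
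2. Transfer the discs into 50 mM ammonium acetate near pH 7 and select negative-ion mode. Measure each bare scaffold as well.
3. Increase the laser energy until monomers with resolved adducts appear, and hold it there throughout. Disruption may need roughly 20 mJ, depending on the instrument. Scaffold trimers or tetramers are a reason to recheck assembly.
4. Convert to a mass scale and take full widths at half maximum. Calculate N = (W − W₀) / m, where W belongs to the lipid-bearing monomer, W₀ to the bare scaffold, and m is the lipid mass. N describes spread. The true mean is the centroid shift divided by m and need not agree with it.
5. Compare N with the resolved adduct series. Rank samples within one or two lipids as equal unless replicates distinguish them.

The expected pattern comes from one instrument without error estimates, so local replicates should settle absolute values. The effects of chain length and unsaturation on PG have not been separated. Electrospray, positive ions and specific binding sites on membrane proteins may behave differently.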